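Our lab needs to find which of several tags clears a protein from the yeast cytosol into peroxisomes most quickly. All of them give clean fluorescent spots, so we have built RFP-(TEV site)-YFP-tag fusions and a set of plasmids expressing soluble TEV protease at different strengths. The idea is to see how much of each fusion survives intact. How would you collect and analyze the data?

Score each tag by how much RFP reaches peroxisomes while protease is present. RFP that loses its tag in the cytosol is stuck there, so its destination preserves the order of cutting and import. Survival of intact fusion is unreliable because TEV is probably carried inside with its substrate, where further cutting can erase even a tenfold advantage.

Drive all fusions from one promoter and use your plasmids to span roughly two orders of magnitude of protease, adding an empty vector. Under the confocal microscope, expect YFP spots in every condition and RFP spots with the empty vector. Compare tags using a single protease plasmid that gives quantifiable diffuse and punctate RFP.

Draw peroxisome regions from YFP, remove background, and calculate B as mean RFP within them divided by mean cytosolic RFP. The fraction that beat the protease is f = Bv/(Bv + 1 − v), with peroxisomes occupying about v = 0.0085 of the cell. For example, a B of 20 would mean about 15%.

Favor the largest f, but distrust small gaps because peroxisomes lie near the resolution limit. Retest the winner on your intended cargo.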